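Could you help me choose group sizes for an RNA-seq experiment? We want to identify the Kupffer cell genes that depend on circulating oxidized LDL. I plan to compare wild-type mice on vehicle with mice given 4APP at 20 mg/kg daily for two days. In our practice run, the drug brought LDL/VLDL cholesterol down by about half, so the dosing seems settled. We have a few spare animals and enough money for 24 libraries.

Group size depends on how much your groups differ in oxidized LDL (oxLDL), and they may hardly differ. The LDL left after 4APP can be about twice as oxidized. Since 0.5 × 2 = 1, you could spend every library comparing equal exposures. The evidence is narrow, so use your spare mice to check.

1. Dose as planned and collect blood into EDTA with antioxidants.
2. Blot equal plasma volumes with E06, which recognizes oxidized phospholipids, and with anti-apoB. Include native and oxidized LDL standards.
3. Proceed only if oxLDL per mL drops beyond a cutoff based on assay precision and vehicle scatter. Report E06/apoB separately as oxidation per particle.
4. If it does not drop, pilot mice lacking the oxidase Nox2, which have less oxLDL. Give each genotype its own vehicle group, because the deletion can itself change expression.

Once exposure differs, set group sizes from expression variability and the smallest change you care about. Validate candidate genes by adding back oxidized or native LDL at matched apoB. Only oxLDL should restore their expression.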